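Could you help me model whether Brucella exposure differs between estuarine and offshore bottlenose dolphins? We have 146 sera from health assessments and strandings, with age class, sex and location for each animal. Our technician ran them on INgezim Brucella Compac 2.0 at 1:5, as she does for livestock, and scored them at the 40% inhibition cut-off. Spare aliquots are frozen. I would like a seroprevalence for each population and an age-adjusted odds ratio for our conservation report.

Retest the spare aliquots at 1:20 before fitting anything. This kit counts anything that hinders its antibody's binding as inhibition, and concentrated dolphin serum probably adds nonspecific or cross-reactive blocking. At 1:5, expect roughly a quarter of unexposed dolphins to score positive, and even 1:10 leaves some false positives. That would inflate both prevalences and could hide a real difference, which adjusting for age cannot repair.

1. Load 5 µL of serum and 95 µL of diluent per well. Avoid going to 1:40 for the survey, because infected animals begin to be missed there.
2. Calculate percent inhibition as 100 × (1 − sample optical density / negative control optical density), and retain the 40% cut-off.
3. To verify the setting, request sera from culture-confirmed dolphins and from dozens of dolphins under human care with no wild contact, no compatible illness and earlier negative serology. Your strandings of unknown status cannot serve as negatives.
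4. Run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40, and plot their inhibition. Of the dilutions with no false positives, take the one that detects the most confirmed cases. Check it on independent sera if possible, and use it for all 146 animals.
5. Estimate each population's seroprevalence with a binomial confidence interval. Then fit a logistic regression of the new serostatus on population and age class to obtain your odds ratio.
6. Repeat the analysis without carcass sera, which may behave differently when degraded. This matters especially if one population supplied most of the carcasses.

In the report, describe 1:20 as provisional. It rests on few infected animals and needs independent confirmation, and weak or early responses may escape it. Present the outcome as exposure, since establishing infection requires culture and PCR.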